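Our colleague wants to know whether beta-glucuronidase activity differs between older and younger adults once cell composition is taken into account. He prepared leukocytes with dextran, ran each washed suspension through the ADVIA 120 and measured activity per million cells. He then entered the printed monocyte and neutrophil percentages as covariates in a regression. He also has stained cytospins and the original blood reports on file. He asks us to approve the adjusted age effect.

Replace the covariates before interpreting the age effect. Dextran isolation makes neutrophils shed myeloperoxidase, and this analyser consequently reads some as monocytes. His monocyte percentage therefore partly measures degranulation, which can also drain lysosomal enzymes, so adjusting for it could hide or create a difference. Keep cell totals from the unaffected baso channel. Count the filed cytospins, calculate each type's share of the cells counted and refit the model with those fractions. Slide estimates of monocytes are imprecise, so use lineage-marker flow cytometry for future samples if that adjustment matters.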